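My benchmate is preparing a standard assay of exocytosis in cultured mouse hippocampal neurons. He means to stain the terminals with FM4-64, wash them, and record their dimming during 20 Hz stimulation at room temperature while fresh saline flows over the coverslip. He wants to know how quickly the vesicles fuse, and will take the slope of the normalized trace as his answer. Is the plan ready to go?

Not quite, because his slope may partly measure dye removal. In this preparation, the scavenger Captisol speeds FM4-64 destaining until it matches FM2-10, a dye that leaves membranes more easily. The evidence is qualitative and labs disagree, so he needs his own check. He should alternate runs of each dye with and without 1 mM Captisol, present throughout stimulation, and compare fractional loss rates. Identical rates everywhere would clear his original plan. If FM4-64 catches up while FM2-10 stays put, Captisol belongs in all his destaining runs.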